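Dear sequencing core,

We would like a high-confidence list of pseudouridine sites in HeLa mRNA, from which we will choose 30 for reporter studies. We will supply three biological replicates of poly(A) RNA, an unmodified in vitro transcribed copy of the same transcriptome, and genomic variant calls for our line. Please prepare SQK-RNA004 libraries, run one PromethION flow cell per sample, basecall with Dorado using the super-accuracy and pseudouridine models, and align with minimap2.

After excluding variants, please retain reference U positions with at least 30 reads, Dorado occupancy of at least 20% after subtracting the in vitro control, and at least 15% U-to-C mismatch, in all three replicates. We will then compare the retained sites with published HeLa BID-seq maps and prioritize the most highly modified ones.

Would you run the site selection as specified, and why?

Your two modification thresholds look like separate lines of evidence, but both come from the same current trace, and they may work against each other. The U-to-C mismatch is a basecalling error. It became a useful marker with the older RNA002 chemistry, whose basecallers often misread pseudouridine as C. RNA004 uses a different pore and newer models, so I cannot assume that the error occurs at the same rate or in the same sequence contexts.

Dorado also assigns pseudouridine probabilities to bases it has called as U. A modified molecule read correctly as U can contribute to occupancy but adds no mismatch, while one read as C adds mismatch but receives no pseudouridine call. A heavily modified site that the basecaller handles well could therefore have high occupancy and almost no mismatch, and your rule would discard it. I expect some real sites to retain the error, but they would be selected partly for their sequence context. I am confident of that risk, though unsure how many sites you would lose.

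A shorter list might be acceptable when you need only 30 sites. However, you want the most highly modified ones, and this filter could remove exactly those while skewing the motifs in your reporters. Comparing with BID-seq afterwards would not recover them, and good agreement among the survivors could hide the loss.

I am less worried about false positives. Your variant calls remove genomic U-to-C differences, the unmodified transcriptome exposes sequence-driven miscalls, and agreement across three replicates limits sampling noise. Thirty reads gives only a rough occupancy estimate, but is a reasonable entry threshold.

I would run the libraries and basecalling as requested, but drop the 15% mismatch requirement and report mismatch as an annotation. I would keep your other criteria, applying the 30-read minimum to the in vitro control as well so that the subtraction is meaningful. I would then choose the 30 from high-occupancy sites supported by BID-seq, which provides chemically independent evidence.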